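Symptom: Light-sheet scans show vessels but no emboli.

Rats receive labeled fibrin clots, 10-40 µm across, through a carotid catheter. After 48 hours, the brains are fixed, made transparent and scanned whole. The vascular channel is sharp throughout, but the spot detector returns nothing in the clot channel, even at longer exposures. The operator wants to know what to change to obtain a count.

Remedy: Collect brains earlier before adjusting the optics. In rats, fibrin clots this small can vanish from vessels and surrounding tissue within a day, despite lasting days in mice. Support for this is limited, so test your batch immediately after injection and at 1, 3, 6 and 24 hours. Include a small, known number of non-degradable microspheres in another color that tolerate your processing solvents. Missing microspheres suggest failed delivery. Microspheres alone support clot clearance, provided the earliest brains show fibrin. For tracking passage through vessel walls over days, use microspheres.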